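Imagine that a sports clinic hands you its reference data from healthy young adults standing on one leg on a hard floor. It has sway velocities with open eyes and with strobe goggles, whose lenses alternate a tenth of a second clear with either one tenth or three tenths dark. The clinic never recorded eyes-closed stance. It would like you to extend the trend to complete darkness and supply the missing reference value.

Treat those settings as two separate conditions, and draw no line through them. Divide dark time by cycle time, and you get 50% and 75% occlusion. Divide one by cycle time, and you get 5 and 2.5 Hz. The darker setting also flickers more slowly, so you have no single dose to extend. In this task, expect healthy sway to level off by about half occlusion, and that plateau cannot tell you what happens without any vision. Report each setting against baseline, and ask the clinic to measure eyes-closed stance directly.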